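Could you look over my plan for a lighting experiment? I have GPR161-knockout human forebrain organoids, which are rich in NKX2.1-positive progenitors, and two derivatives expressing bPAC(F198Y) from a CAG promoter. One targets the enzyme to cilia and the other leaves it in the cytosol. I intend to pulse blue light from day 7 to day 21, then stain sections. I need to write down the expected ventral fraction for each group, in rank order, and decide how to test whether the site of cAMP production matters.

Expect both illuminated bPAC lines to have the fewest ventral cells, dark bPAC lines to match or fall somewhat below the parent, and the parent to rank highest, lit or dark. Findings in zebrafish and cultured cells suggest that cytosolic cAMP should be inert, but prolonged, strong production dorsalises these organoids from either location. The evidence is limited, so measure the size yourself.

1. Pilot continuous 500 nM forskolin. If it restores dorsal fate, plan for cytosolic bPAC to do so too.
2. Grow all three lines lit and dark, handling them under 660 nm light. Compare each dark line with the parent to detect leak.
3. Give 100 ms pulses at 470 nm every two minutes, since 500 ms pulses can impair viability.
4. Score NKX2.1, NKX2.2 and PAX6 separately, adding FOXA2 and GSX2 to identify the region.
5. For each construct, subtract the lit ventral fraction from the dark one. Compare these drops through a construct-by-light interaction with a confidence interval.

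Ciliary rescue alone shows only sufficiency. To seek specificity, lower the light or expression and measure cAMP in both compartments.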